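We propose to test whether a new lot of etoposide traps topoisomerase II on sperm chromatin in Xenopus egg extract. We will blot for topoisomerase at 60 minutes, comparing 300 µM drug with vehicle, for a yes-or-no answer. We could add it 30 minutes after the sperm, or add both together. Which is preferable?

A drug present during nuclear assembly may change several things, which matters when their sum is assigned to one pathway. Calcium channel blockers, for instance, can also reshape a neuron's voltage spike, distorting their target's apparent share.

Early etoposide can stunt nuclei and lower bound Cdc7 without checkpoint involvement, probably letting checkpoint-driven dephosphorylation of Mcm4 prevail. Findings differ among labs, so a checkpoint study should check this and dose at about 30 minutes.

You, however, ask only whether topoisomerase is trapped. Small nuclei and scarce Cdc7, if they occur, probably follow from that trapping, and wouldn't overturn your answer. Add drug and sperm together, when topoisomerase loads rapidly onto decondensing chromatin and should give the stronger signal.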